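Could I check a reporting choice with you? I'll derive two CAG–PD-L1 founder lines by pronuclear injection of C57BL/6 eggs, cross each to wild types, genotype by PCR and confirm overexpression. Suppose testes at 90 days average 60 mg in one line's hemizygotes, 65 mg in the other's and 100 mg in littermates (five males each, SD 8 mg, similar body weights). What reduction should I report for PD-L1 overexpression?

The obvious reading is that overexpression reduces testis weight by 35–40%, since the two lines fall 40 and 35 mg below a control mean of 100 mg. Body weights are similar, so these aren't simply smaller mice. With five males per group and an SD of 8 mg, each difference has a standard error of about 5 mg, which puts both reductions at seven to eight standard errors. Sampling noise won't explain that.

What could undo it? Pronuclear injection puts the transgene at an essentially random site, so I'd ask whether it has broken a gene needed for testis development. With only one founder line, that would be hard to dismiss. But you have two independent founders, which means two different integration sites. For insertional damage to explain the result, both would have to hit something affecting testis size, and both would have to reduce it by nearly the same amount. These males are also hemizygous, so an autosomal insertion leaves an intact copy of the host locus, which is usually enough. That is too much coincidence to take seriously when the lines share confirmed PD-L1 overexpression.

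Does the gap between 60 and 65 mg mean anything? It's about one standard error, so the lines agree as well as you could expect. I'd show them separately, because their agreement is your replication.

So the straightforward reading holds. Report that PD-L1 overexpression reduced testis weight at 90 days by about 35–40% relative to wild-type littermates: 40% in one line and 35% in the other, each with a 95% confidence interval of roughly ±10 percentage points.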